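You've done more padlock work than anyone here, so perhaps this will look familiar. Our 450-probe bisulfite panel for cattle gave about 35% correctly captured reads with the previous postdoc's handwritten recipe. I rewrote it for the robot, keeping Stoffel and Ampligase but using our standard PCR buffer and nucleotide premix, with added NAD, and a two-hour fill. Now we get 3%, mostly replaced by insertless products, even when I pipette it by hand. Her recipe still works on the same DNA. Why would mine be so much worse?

My best bet is the nucleotide premix. PCR typically uses 200 µM of each dNTP, whereas Stoffel fills on converted DNA can work best at just 5 to 50 nM, which is still ample for so little template. Abundant nucleotides may let Stoffel displace the ligation arm, leaving a flap that Ampligase can't seal. Real circles are lost, so insertless background takes over. Compare the final concentrations in the two recipes, and return to hers, however low it looks.

The buffer is next. PCR buffer usually has about 1.5 mM magnesium against 10 mM in Ampligase buffer, and adding NAD doesn't make up for that. Fill time comes third, since at nanomolar dNTPs two hours can give much poorer capture than 16 hours near 50°C.

To separate these, run both recipes alongside yours with her dNTPs, her buffer or her timing restored individually, plus hers with your dNTPs. Some labs do well with far more nucleotide, so that last reaction checks whether it matters for your panel. Include a no-template control to mark the insertless band, and compare full-length product on a gel or TapeStation before sequencing anything. Confirm the winner by insert fraction and targets covered.

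If no single swap rescues it, put her exact recipe on the robot, including temperatures and order of addition, and use a larger master mix to avoid tiny volumes. Ask her whether the written dNTP figure means the stock or the final concentration, and nM or µM, as that is easily lost in transcription.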